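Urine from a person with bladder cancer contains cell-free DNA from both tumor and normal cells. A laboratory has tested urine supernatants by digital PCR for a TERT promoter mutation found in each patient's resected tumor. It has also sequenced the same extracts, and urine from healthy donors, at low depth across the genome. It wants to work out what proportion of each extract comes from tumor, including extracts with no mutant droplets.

Let f be the tumor fraction. If every tumor cell is diploid and heterozygous, the allele fraction is f/2. A nanogram supplies about 300 copies of a locus, so Poisson sampling of m nanograms gives

P(no mutant copies) ≈ exp(−300 × m × f/2).

A negative therefore bounds f only if the shedding cells carry the mutation and the assay works. Neither is guaranteed.

Sequencing instead measures many regions. At tumor copy number c, depth is proportional to 1 + f(c − 2)/2. As f shrinks, this shift becomes comparable to background variation, and the fitted value need not follow f. In plasma, ichorCNA may settle near 5%, even with 6× depth and low-purity settings, yet often falls under 3% or to zero despite tumor DNA.

The equations cannot predict urine's floor, so measure it. Score healthy urines excluded from the reference, and add independently established low-burden urines, which may read higher. Call any plateau unquantifiable. Treat values well above the floor as plausibly real regardless of PCR, and compare their profiles with the resected tumor.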